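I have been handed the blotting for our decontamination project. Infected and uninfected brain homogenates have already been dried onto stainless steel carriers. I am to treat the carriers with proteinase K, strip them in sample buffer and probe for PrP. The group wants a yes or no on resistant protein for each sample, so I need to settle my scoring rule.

My habit is to look for a 6–8 kDa drop, but this digestion happens on steel, where resistant PrP may just fade without moving. Demanding the drop could give me false negatives. I will therefore run both carrier types with and without enzyme, plus free homogenates to confirm normal digestion. If a strong uninfected signal disappears while the infected signal persists, I will answer yes at either band height. If uninfected carriers retain signal, I will titrate the enzyme first. The evidence is limited, so my controls must establish our own pattern.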